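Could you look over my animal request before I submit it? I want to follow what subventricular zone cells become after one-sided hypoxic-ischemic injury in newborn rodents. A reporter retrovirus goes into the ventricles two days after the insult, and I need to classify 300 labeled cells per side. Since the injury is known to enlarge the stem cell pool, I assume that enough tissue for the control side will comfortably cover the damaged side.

Budget for the damaged side to yield less. The virus mainly labels dividing progenitors, which are probably depleted when you inject, and the expanding stem cells are too scarce to compensate.

Add a small pilot, collected 48 hours after injection and at your endpoint. Divide damaged-side labeled counts by control-side counts to get R, then request 1/R times the tissue. Half the yield means twice the material to reach 300 cells. Use your own ratio, because the existing evidence is narrow, and report each fate's count per hemisphere beside its percentage.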